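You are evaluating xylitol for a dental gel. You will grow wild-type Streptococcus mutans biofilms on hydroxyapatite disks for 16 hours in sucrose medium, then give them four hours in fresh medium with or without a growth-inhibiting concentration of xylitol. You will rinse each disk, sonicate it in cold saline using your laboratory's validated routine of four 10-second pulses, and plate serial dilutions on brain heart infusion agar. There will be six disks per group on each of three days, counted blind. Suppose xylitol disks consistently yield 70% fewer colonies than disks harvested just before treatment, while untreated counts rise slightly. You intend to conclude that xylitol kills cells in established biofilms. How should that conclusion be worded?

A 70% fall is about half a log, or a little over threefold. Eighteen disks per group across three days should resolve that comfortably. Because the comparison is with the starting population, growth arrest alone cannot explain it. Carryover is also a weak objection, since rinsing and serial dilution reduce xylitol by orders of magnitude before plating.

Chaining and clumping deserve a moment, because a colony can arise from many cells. Suppose every cell survived, but treated films broke into pieces averaging five cells while baseline films gave singles and pairs averaging one and a half. Counts would fall by exactly 70%. No growth is needed to build those pieces, since the cells start out joined and need only fail to separate. So the conclusion depends on whether xylitol changes how readily the film comes apart, which validation on ordinary biofilms cannot answer.

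The arithmetic shows that this would be enough, but cannot show that it happens. That part has been observed experimentally: established biofilms stressed with xylitol can become more cohesive within hours, leaving large aggregates after a routine that disperses untreated ones. The evidence is limited and does not say how much of your deficit this would explain.

Write: "Xylitol-treated biofilms yielded 70% fewer CFU, which could reflect resistance to dispersal; killing is not established." Before claiming more, examine treated sonicates microscopically after 4, 8, 12 and 16 pulses, then recount all groups using the shortest routine that removes aggregates. Check that it leaves control viability intact.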